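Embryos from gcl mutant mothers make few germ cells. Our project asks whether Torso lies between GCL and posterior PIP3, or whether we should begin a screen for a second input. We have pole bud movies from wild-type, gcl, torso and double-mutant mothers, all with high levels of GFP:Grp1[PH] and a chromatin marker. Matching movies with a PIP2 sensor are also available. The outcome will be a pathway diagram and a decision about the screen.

All pathway inferences will rest on membrane-to-cytoplasm ratios from single buds. Polar enrichment of this reporter can survive Torso removal and even extend, possibly through affinity for other lipids. Judged by overall brightness, double mutants could therefore suggest a second input that does not exist.

Following 3D segmentation, the numerator will be the raw mean of the shell between dilated and eroded outlines, restricted to pixels over 105% of mean perinuclear cytoplasm. The denominator will be the mean of the eroded interior without its nucleus. Each embryo will contribute one bud average per frame.

Curves will span the 300 seconds through cycle 10 metaphase. Mann–Whitney comparisons are fixed at metaphase, because earlier sampling may reveal the gcl increase while missing the torso decrease. As this timing is provisional, torso single mutants must first read below wild type. Heterozygous gcl siblings run high and will not serve as the baseline.

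Double mutants falling to torso levels will support Torso as the link. A clear excess will favor screening, provided it withstands threshold changes and has no PIP2 counterpart. Residual signal alone will not establish Torso-independent PIP3.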